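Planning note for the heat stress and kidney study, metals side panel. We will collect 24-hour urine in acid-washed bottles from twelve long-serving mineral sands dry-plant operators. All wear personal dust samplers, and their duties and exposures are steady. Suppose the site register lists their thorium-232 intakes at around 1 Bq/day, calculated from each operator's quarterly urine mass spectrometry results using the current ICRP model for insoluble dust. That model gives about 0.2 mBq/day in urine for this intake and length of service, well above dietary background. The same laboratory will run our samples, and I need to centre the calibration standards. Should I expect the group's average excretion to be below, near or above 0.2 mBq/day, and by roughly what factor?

The obvious objection is that a model for insoluble thorium could be badly wrong for mineral sands. Only a tiny share of inhaled material reaches urine, and that share depends on particle size and very slow dissolution in the lung. An intake obtained from air sampling could easily predict excretion that is wrong severalfold or more.

However, the register's intakes did not come from the dust samplers. They were obtained by dividing measured urinary thorium by the model's excretion per unit intake. Multiplying by that same factor returns the urine measurement. If the dust dissolves ten times more slowly than assumed, the registered intake may be far too low, yet the figure of 0.2 mBq/day is unaffected. It is effectively a summary of what these operators already excrete.

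What matters, then, is whether the new collections will differ from the quarterly ones. With long service and steady duties, the lung and skeletal stores feeding urine should change little over a few months. Using the same laboratory largely carries over any analytical bias. Dietary thorium is stated to be small by comparison, so its treatment in the register hardly matters. Dust contamination can inflate a sample, but nothing here suggests a systematic change in collection large enough to move the calibration range. Individual variation will be appreciable, although averaging twelve operators reduces independent scatter about three and a half times.

Thorium-232 has a specific activity of about 4 mBq per microgram, making 0.2 mBq roughly 50 ng. In one to two litres of urine, that is 25 to 50 ng/L. Heat may reduce urine volume and raise the concentration, but should affect daily output much less, and an ordinary calibration series covers that shift.

Expect the group average to be near 0.2 mBq/day, a factor of about one. I am fairly confident it will fall within twofold. Centre the standards on the equivalent of about 35 ng/L in undiluted urine.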